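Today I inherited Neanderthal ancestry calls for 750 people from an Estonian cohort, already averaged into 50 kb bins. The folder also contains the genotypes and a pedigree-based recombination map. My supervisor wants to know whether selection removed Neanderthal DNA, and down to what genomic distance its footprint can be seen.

First I must find where independent callers agree, trying several posterior thresholds. I will put their maps on one grid, take maximal overlap Haar wavelet coefficients, and correlate maps scale by scale. Good agreement may require several megabases, since even 750 people cannot restore tracts that are always missed. Only at reproducible scales will I read a positive correlation with recombination as evidence of removal. Low recombination leaves longer, more detectable tracts, so a negative value near 50 kb would make me suspect the calling, although it would not prove an artifact.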